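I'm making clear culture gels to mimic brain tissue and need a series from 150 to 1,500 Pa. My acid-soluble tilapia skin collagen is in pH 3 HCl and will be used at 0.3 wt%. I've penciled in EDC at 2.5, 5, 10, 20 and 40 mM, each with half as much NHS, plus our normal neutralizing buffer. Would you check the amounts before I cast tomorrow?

Cut NHS:EDC from 0.5 to 0.1, because your ratio makes stiffness harder to predict from dose. Use final EDC concentrations of 22, 37, 53, 77 and 100 mM, each with a tenth as much NHS by moles. Expect roughly 150 to 1,500 Pa, with further EDC bringing a plateau and no softening. Doses of 10 mM or less will not give stable gels. Omit the neutralizing buffer, which promotes cloudy fibrils, and keep salt constant. Lots vary, so check 22, 50 and 100 mM by rheometry and interpolate between neighbors.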